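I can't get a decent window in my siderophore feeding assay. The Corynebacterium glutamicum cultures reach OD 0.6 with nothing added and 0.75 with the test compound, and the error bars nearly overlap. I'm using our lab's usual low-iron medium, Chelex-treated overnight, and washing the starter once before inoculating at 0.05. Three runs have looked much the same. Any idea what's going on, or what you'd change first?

My best bet is that the cells bring their own iron. Going from 0.05 to 0.6 takes fewer than four doublings, which stored iron can support, and washing won't remove it. First, run your current setup with and without 30 µM FeSO4, alongside a starved, smaller inoculum.

1. If starvation lowers the background, carryover was the problem. Routinely passage once or twice without iron, wash twice and inoculate at about 0.01.
2. If the background persists but iron gives much more growth, the medium still supplies iron. Use plasticware, check anything added after Chelex, and titrate dipyridyl from about 25 to 300 µM. If your recipe contains protocatechuate or citrate, try reducing it, as these help deliver iron. If it includes casamino acids, try leaving them out, since they can contain catechol-like iron carriers that Chelex may miss and your organism might use.
3. If added iron also gives only about 0.75, something else caps growth. Chelex strips magnesium, calcium, manganese and zinc, so add them back afterwards, and check pH, biotin, carbon source and aeration.
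4. If iron opens a wide window but the compound doesn't, it may be underdosed or poorly used. Try 1 to 20 µM, preloaded with iron, against the same amount of iron alone.

Aim for at least a threefold gap between the controls before judging the compound, and record whole curves, since endpoints can hide rate differences. If liquid cultures remain marginal, look for growth halos around discs on chelator agar seeded with starved cells.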